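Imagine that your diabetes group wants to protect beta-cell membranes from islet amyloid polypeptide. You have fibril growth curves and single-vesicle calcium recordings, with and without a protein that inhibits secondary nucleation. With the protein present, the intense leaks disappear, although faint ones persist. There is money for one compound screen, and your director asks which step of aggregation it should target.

Most of us would choose secondary nucleation, but that could waste the screen. Covering fibrils leaves primary production running, so total disappearance hints that the protein disarms oligomers after they form. Before spending anything, count intense and faint leaks separately. Do the intense ones precede fibril growth? Do they dwindle when 2% seeds remove the lag? Do they survive a chemically unrelated secondary-nucleation inhibitor? Three yeses point you towards primary nucleation, and the faint leaks may be the real secondary product. Confirm the disarming by treating ready-made aggregates. If the answers conflict, leave the target open.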